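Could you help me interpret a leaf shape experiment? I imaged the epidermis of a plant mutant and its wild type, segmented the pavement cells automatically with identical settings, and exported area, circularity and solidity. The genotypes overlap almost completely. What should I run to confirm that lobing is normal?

Usually you would test each exported feature directly, but those tests include only detected cells. Software can miss large, highly lobed cells, making a more-lobed mutant resemble wild type however many cells you collect.

Check with cells the software did not choose. Draw a diagonal across each raw image and, blind to genotype, outline every complete, in-focus cell touching it in ImageJ. Estimate the genotype difference both ways, with plants as replicates. If the estimates disagree or detection depends on shape, use your outlines. Claim normal lobing only if their confidence interval excludes a meaningful change.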